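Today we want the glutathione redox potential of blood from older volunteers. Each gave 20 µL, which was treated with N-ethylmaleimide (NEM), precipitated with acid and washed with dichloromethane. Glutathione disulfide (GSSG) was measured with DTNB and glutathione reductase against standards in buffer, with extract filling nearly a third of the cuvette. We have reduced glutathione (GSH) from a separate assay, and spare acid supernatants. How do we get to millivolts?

Each of those GSSG values began as an enzyme rate. NEM inhibits the reductase, so we wash it out, but the wash slows the enzyme too, probably through solvent left dissolved in the water. Dichloromethane costs about half the rate, and chloroform and ethyl acetate cost more. Our standards escaped that treatment, so expect GSSG to read about twofold low.

The Nernst equation is E = E°′ − (RT/2F) ln([GSH]²/[GSSG]). Halve GSSG and everyone looks roughly 9 mV more reducing than they are.

So measure again before calculating. Shake 150 µL of supernatant with 750 µL of 1-octanol for two minutes, spin, and discard the top layer. Do this three times in all, then neutralize and assay. Octanol hardly dissolves in water, and you keep about 95% of the rate without evaporating anything. Take the standards through the same steps, subtract the blank slope, and convert to molar concentrations in blood.

Could we just wash the standards with dichloromethane? That would remove the bias, but half our signal would still be missing.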